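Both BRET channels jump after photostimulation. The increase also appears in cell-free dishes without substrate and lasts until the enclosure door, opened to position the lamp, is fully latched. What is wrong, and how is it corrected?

Room light is leaking through the unlatched door. Dishes without cells or substrate cannot produce bioluminescence, and the signal disappears when the door seals.

Mount the lamp inside, or feed a light guide through a sealed port, and trigger it externally between exposures so the door stays latched. Until then, darken the room and resume acquisition only after latching.

Verify the fix by running the full sequence on a cell-free dish. Both channels should stay at dark levels. If they don't, check the door seal and cover any indicator lights inside.

Exclude the affected frames from existing data, because stray light adds unevenly to the channels and won't cancel in the ratio. Repeat any runs where you need those early time points.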